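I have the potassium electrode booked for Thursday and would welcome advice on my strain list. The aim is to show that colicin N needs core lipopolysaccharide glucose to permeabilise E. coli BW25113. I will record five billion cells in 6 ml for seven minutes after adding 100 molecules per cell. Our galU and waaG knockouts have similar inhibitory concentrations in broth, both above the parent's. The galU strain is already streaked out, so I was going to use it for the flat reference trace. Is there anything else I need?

People usually pick any pathway knockout that resists in broth, but that assumes cutting supply equals preventing attachment. GalU only provides UDP-glucose, and its deletion apparently leaves enough receptor for nearly normal efflux. Growth tests can make mutants look either more or less protected than the electrode does.

Streak out the transferase knockouts waaF, your safest control, and waaG. Before Thursday, record each with and without colicin under your exact conditions, and require matching traces. Keep galU as a test strain, and analyse its lipopolysaccharide if it responds.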